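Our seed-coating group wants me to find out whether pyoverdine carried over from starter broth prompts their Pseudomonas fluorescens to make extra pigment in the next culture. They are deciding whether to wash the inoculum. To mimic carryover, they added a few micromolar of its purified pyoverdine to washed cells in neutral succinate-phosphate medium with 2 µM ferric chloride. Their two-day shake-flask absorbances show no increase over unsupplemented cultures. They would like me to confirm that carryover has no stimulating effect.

I cannot confirm that until I have a control in which synthesis is off. Ferric chloride probably left their unsupplemented cells hungry for iron and strongly induced. Against that background, the iron delivered by pyoverdine could cancel or outweigh any stimulation.

I will compare both salts, using newly dissolved, filtered ferrous sulfate at 2 µM for the deciding set. It can sustain repression over two days in aerated medium without help from a chelator. That expectation rests on narrow evidence from P. putida, so I must see this organism grow nearly pigment-free, or else titrate to the least iron that achieves it.

My order of addition will be iron-free medium, pyoverdine at 0, 1, 3 or 6 µM, iron, and a light inoculum. That lets binding happen before iron precipitates. After two days, I will divide supernatant A400 at 1 cm by 0.019 and deduct the starting dose.

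If supplemented ferrous cultures make more, carryover can stimulate production. Before suggesting signaling, I also need the lowest dose to induce while its leftover iron, tested alone, represses.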